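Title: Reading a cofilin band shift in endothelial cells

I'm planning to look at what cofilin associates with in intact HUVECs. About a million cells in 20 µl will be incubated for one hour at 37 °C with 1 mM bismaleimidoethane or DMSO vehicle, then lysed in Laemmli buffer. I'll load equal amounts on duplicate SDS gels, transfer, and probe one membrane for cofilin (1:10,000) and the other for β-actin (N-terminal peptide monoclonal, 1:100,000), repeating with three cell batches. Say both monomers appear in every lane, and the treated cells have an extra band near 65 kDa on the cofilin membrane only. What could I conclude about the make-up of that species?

Bismaleimidoethane enters cells and joins cysteines lying within about 8 Å, through bonds that survive SDS and reduction. Linked proteins run near their combined mass, so cofilin (19 kDa) plus actin (42 kDa) would be a natural candidate for a 65 kDa band.

Could the link hide actin from its antibody? That would require blocking the short, linear N-terminal epitope. The extreme N-terminus of β-actin has no cysteine, its most reactive one is Cys374 at the other end of the chain, and the protein is denatured for blotting. Masking is therefore unlikely, and cross-linked actin should still be recognised.

You could conclude that the band is a cross-linked, cofilin-containing species with no detectable β-actin, which argues against a cofilin–actin pair despite the matching size. A cofilin oligomer of three or four subunits would fit, since cross-linked proteins migrate irregularly, but so would cofilin joined to another protein of roughly 45 kDa. Mass spectrometry of the immunoprecipitated band would distinguish these.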